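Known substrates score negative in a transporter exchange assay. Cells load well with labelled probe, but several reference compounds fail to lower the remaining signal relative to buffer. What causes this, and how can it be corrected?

Most often the reference compounds are too dilute to drive exchange, or the sampling time misses the effect. Good loading shows that the transporter works, so I'd consider these causes in order.

1. The concentration is too low. Clear exchange usually needs most of the transporter occupied, which can take millimolar levels of weak substrates. Measure each IC50 against your probe and use about ten times that, checking solubility, pH and toxicity.

2. The timing is wrong. In a washout, buffer wells also empty, so a late reading hides any acceleration. Sample at 0.5, 1, 2, 5 and 15 minutes.

3. The format gives too small a window. If probe leaves quickly in buffer alone, load to steady state and add the test compound with the probe still present at the same concentration. The control then stays flat while substrates pull the signal down.

4. The compounds are transported slowly. If the loaded carrier returns no faster than the empty one, a real substrate leaves washout unchanged or slows it. Lipophilic substrates can also diffuse in and compete with probe from inside. The steady-state format or a lower concentration may help, but some will always score negative.

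5. The compounds inhibit efflux. In OCT1-overexpressing cells, some substrates hold probe in even well below their uptake Km, possibly by accumulating and blocking export from inside. Suspect this if treated wells retain more than buffer wells despite equal loading, and check that the gap disappears in empty-vector cells. It depends on the pair, so try another probe.

6. The probe cannot exchange. Label that is metabolised, bound or trapped in organelles leaves slowly, so shorten the loading or use a more hydrophilic, unmetabolised probe.

To separate these quickly, run one time course with buffer, a saturating dose of unlabelled probe, a known nontransported inhibitor and two failed compounds at 0.1, 1, 3 and 10 times their IC50. Use fresh stocks, matched solvent and warm solutions, with time-zero wells on the same plate.

If unlabelled probe fails too, fix the timing, format or probe. If it works and higher doses rescue the references, concentration was the problem. If they never release label, whether or not they inhibit uptake, you have probably reached the method's limit. For those, measure direct uptake by LC-MS in transporter-expressing and control cells, taking an inhibitor-sensitive ratio of at least two as evidence of transport.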